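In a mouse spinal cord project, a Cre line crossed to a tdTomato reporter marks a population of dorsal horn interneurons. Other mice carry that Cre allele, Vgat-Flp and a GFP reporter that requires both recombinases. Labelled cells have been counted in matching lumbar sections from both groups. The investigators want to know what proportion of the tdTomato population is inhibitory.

Each count reflects what its own reporter reveals. Reporters differ in recombination sensitivity and leak, so GFP may mark cells that tdTomato would miss. Consequently:

GFP count = shared cells + outside cells.

Dividing by the tdTomato count gives the shared proportion plus an unknown excess. Subtracting removes outside cells from a total that never contained them. More mice cannot separate the two terms.

To eliminate the outside term, probe for Vgat RNA in the tdTomato sections. For each mouse, divide Vgat-positive red cells by all red cells. Meanwhile, present the original counts separately, giving neither proportion nor difference.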